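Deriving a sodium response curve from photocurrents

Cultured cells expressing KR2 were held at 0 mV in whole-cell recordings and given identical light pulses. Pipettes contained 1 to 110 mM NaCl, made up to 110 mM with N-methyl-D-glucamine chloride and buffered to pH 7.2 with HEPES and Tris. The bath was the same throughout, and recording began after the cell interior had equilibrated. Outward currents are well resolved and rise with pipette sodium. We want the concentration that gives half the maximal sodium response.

A stationary photocurrent arises when many pumps cycle independently, each moving a charge q per turn. With N active pumps and a mean cycle time T, the current is I = Nq/T. In a simple model, each turn includes a wait for intracellular sodium, 1/(k[Na]), and other steps lasting T₀. Substitution gives I = Imax[Na]/(K + [Na]), where Imax = Nq/T₀ and K = 1/(kT₀).

This derivation assumes that only one substrate varies. It can fail when KCl balances the salt, because KR2 carries potassium weakly and gains a second uptake route as sodium falls. Here the balancing ion is N-methyl-D-glucamine, which is not transported, and the cells have equilibrated with potassium-free solution. Ionic strength and pH are constant. The ordinary sodium fit therefore applies to the recordings as they stand.

1. Subtract the dark current from the plateau in each recording.

2. Divide by cell capacitance to allow for cell size, and plot the values against pipette sodium.

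3. Fit I = Imax[Na]/(K + [Na]). Report K with its confidence interval as the apparent half-saturating concentration at this voltage and light intensity. If the curve never begins to level off, report only a lower bound.

4. Fit each light-off decay as A₁exp(−t/τ₁) + A₂exp(−t/τ₂). Its integral, A₁τ₁ + A₂τ₂, is the charge moved after the light ends. Dividing by the starting amplitude gives τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂).

5. Plot τ against sodium. A shorter wait for substrate should reduce τ over the range in which the plateau rises. This is a useful cross-check because τ does not scale with the number of pumps in a cell.

The ion dependence reported for KR2 is not uniform across laboratories, so inspect your residuals to check that this simple curve describes your cells. If they show no trend, K is the concentration sought.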